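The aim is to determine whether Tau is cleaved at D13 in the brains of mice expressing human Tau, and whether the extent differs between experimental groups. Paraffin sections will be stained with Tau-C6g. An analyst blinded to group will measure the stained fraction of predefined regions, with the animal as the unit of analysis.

**Condition for analysis.** Groups will be compared only if wild-type brain is unstained and the signal passes preadsorption. Although mouse Tau reportedly has no Tau-C6g epitope, the antibody stains paraffin brain sections from wild-type animals as well as transgenic ones. Stained area alone could therefore indicate a fragment where none exists.

**Control run.** Wild-type brain, test tissue and a positive control will be processed together, using adjacent sections with and without Tau-C6g. Any background without primary antibody will be corrected first. Wild-type staining that persists will disqualify the stain. Such staining occurs at 1:100 following retrieval at pH 9 and 97 °C for 20 minutes, and the requirement will apply whichever conditions we adopt.

**Preadsorption.** If wild-type sections are blank and test sections stain, the antibody will be preadsorbed separately with Caspase-6-digested and undigested recombinant Tau. The stain will be accepted only if the first removes the signal and the second does not.

**Exploratory blot.** We will run 20 µg of lysate on a denaturing gel. The standard will be 189 ng of recombinant human Tau incubated with 330 ng of active Caspase-6 for 1 or 4 hours at 37 °C, and the negative controls will be wild-type lysate and undigested Tau. Tau-C6g detects the standard, but whether it can reveal the cut in brain remains open. Some transgenic lines with stained sections give no matching band. Even human brain Tau digested for 4 hours loses its residue 9–18 epitope without appearing to gain one. We will therefore not treat an empty lane as absence of cleavage.

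**Reporting.** A stain that passes every control will proceed to the group comparison. If it fails any control and the blot is negative, we will report D13 cleavage as undetermined and use another method for that comparison.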